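Can something look intact and have stopped working? In ageing mutant fruit flies that fly badly, nerve branches on the flight muscles often keep their length or grow. The standard stain shows nerve membrane whether or not its synapses survive, so you see the decline by staining for synaptic proteins.

Or take algae held for months in the cold. Their dark-adapted fluorescence can resemble that of active cells, yet under light they move no detectable electrons. Each time, the thing we measured has outlasted the thing we cared about, because it requires less.

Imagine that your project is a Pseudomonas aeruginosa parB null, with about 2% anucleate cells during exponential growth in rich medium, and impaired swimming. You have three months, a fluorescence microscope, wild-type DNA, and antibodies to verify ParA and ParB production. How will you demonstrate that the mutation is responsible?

Ask what those antibodies verify. Making protein requires less than partitioning chromosomes, so the bands are your nerve branches, your fluorescing algae. Trust them, and you'll think you've repaired more than you have, then attribute what's left to some other gene.

Indeed, an integrant carrying gidB-parA-parB can look wild type for both proteins and still fail at segregation as well as motility. We don't know why, and the observation is a narrow one.

Your primary experiment should be to put the original locus back. Build sacB into the construct, select the second crossover, and use PCR and sequencing to exclude leftover vector, duplication or mutant allele. Compare the revertant with wild type, mutant and integrant under identical growth conditions. Measure swimming, and examine at least 5,000 cells before calling segregation fully restored.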